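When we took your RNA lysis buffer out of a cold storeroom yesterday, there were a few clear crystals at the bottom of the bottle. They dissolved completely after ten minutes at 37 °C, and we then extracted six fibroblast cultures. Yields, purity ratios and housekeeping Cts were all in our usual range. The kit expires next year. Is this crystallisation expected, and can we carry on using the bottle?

Yes, this is expected, and you can carry on using the bottle. RNA lysis buffers typically contain concentrated guanidine salts, which can crystallise in the cold. Warming until they dissolve completely restores the intended concentration, so you did the right thing. Your normal yields, purity ratios and Cts confirm that the buffer is working, and there is no need to repeat the six extractions.

For future use:

1. Keep the bottle tightly closed at room temperature, usually 15 to 25 °C, unless the label says otherwise. If you have already added a reducing agent, follow the handbook's storage limit for that mixture.
2. Check the bottom of the bottle before each use. If crystals return, warm it at 37 °C again, swirl gently and let it come back to room temperature.
3. Dissolve everything before pipetting, because the liquid above the crystals is weaker and may lyse cells and inactivate RNases less effectively.

If the rest of the kit was in the same storeroom, check the other buffers too, as some wash buffers can also precipitate. You would only need a replacement if crystals remained after further warming and mixing.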